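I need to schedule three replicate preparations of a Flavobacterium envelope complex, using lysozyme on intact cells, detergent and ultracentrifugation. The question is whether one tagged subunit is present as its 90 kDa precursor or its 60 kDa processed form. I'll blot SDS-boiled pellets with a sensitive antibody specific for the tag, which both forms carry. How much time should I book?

This is an enzyme working from outside a membrane, so some substrate may escape. Reagents aimed at a transporter's cytoplasmic side similarly underperform until detergent admits them. Here, residual wall could tether OmpA-like proteins and crowd my pellet. For a pure sample, I'd lyse first, digest the pellet with lysozyme and EDTA at 37 °C, and spin again.

But those passengers mislead only if my measurement sees them. They carry no tag, and they can't turn a 90 kDa band into a 60 kDa one.

I'll keep the routine method and book one preparation day for each independent culture. Then I'll allow two days to blot all three together, beside size markers and the usual untagged control.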